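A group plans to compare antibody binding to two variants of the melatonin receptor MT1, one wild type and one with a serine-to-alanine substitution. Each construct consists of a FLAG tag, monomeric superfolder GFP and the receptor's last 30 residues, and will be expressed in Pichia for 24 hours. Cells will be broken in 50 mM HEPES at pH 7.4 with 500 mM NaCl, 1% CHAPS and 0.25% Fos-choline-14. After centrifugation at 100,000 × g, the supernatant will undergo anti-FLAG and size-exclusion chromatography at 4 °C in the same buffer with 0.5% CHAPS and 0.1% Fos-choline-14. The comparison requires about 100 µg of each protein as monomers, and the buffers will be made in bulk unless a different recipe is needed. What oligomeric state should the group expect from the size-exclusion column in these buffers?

What is actually being purified? Although MT1 is a membrane receptor that can dimerize, its last 30 residues belong to the cytoplasmic tail, and the construct has no transmembrane helices. I am therefore considering a soluble protein of roughly 27 kDa for GFP, 1 kDa for FLAG and 3 kDa for the tail, or about 31 kDa altogether.

Could either part associate? The GFP is the monomeric variant, and about 100 µg will be dilute on the column. The tail should be largely disordered, and it lies beyond the membrane-associated eighth helix. I see little reason for one serine-to-alanine change to create an interface, while 500 mM NaCl should weaken electrostatic sticking.

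Could the detergents create oligomers? Fos-choline-14 is fairly harsh and is above its critical micelle concentration in both buffers. However, superfolder GFP is exceptionally stable, especially at 4 °C and pH 7.4, so I do not expect unfolding. There is also no membrane anchor to gather several copies into one micelle. A flexible tail or a little bound detergent might make the protein elute slightly early, which I would not read as dimerization.

Could the detergents affect anything else? The antibodies are more vulnerable than the GFP, so I see a risk of reduced capture on the anti-FLAG resin or altered binding in the final comparison. That concerns yield and the assay, without changing the expected oligomeric state.

Could expression in Pichia mislead? Proteases might clip the exposed tail, leaving a fluorescent, FLAG-tagged monomer that elutes almost normally. This would spoil the comparison without producing oligomers.

What should the group expect, then? I am confident that both variants will give one main monomer peak, with an apparent mass of around 30 to 40 kDa. The detergents are probably unnecessary, but obtaining monomers does not require a different recipe. I would keep it, checking anti-FLAG capture and test-antibody binding on a small scale before making bulk buffer, and confirming by intact mass that both purified proteins retain their tails.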